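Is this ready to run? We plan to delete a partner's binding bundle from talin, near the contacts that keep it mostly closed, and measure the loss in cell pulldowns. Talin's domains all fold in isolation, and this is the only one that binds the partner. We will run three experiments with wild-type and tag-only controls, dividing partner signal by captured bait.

Unequal expression would be most people's concern, but dividing by captured bait allows for that.

You are cutting near a restraint, which can reveal activity in whatever remains. In talin, wild type may be a masked baseline, and deleting a proven site can increase a partner's recovery, probably because other bundles become available and more than replace it.

That requires another site to uncover. Your partner binds no other domain even in isolation, where the closed fold cannot hide anything. Opening talin would therefore offer it nothing new.

Go ahead with the three experiments. Expect the deletion to fall towards the tag-only background, and read a reproducible drop as the ordinary loss of a unique site.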